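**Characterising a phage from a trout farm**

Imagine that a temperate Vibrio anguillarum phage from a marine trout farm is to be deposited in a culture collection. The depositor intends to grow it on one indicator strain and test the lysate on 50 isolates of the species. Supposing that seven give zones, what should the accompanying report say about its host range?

The report could safely say, "The stock grown on this indicator inhibited seven of 50 isolates." To write "this phage has a narrow range" would go too far. Some stocks of these phages stay narrow after a change of propagation host, but others inhibit several times as many strains.

The depositor should grow the plaque-purified phage on two strains, even ones with matching restriction-modification annotations. Each stock is spotted in 10 μL volumes at 10^8 PFU/mL on triplicate lawns, and zones are recorded as clear, turbid or absent. Uninfected host lysates control for bacterial inhibitors, while the word "infects" requires plaques in a dilution series.

Unequal ranges call for sequencing both stocks, retesting after gradient purification, and exchanging hosts to look for reversal. Should the gap persist between purified stocks of identical sequence, "probably a non-genetic effect of the host on the particles" is fair wording. "Caused by methylation" overreaches, as a co-purifying particle might also be responsible. The depositor should make the second stock before submitting, and list both ranges with their hosts.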